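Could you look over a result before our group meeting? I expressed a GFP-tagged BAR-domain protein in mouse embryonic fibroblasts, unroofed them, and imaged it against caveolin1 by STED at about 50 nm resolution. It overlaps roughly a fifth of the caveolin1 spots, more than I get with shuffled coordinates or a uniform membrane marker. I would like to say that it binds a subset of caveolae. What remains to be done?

Add clathrin as a third color in the same sample. Caveolae often adjoin clathrin coats, so a protein on a coat's rim can overlap a fifth of them, just as a true partner can. Neither of your controls accounts for that adjacency.

Score each caveola for signal within about 75 nm of its center, then compare those near and far from clathrin. Split at 100–150 nm from the coat's edge, and vary this unvalidated cutoff. Claim association only if the signal persists away from clathrin, exceeding chance and a parallel dynamin2 sample, your clathrin-associated reference.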